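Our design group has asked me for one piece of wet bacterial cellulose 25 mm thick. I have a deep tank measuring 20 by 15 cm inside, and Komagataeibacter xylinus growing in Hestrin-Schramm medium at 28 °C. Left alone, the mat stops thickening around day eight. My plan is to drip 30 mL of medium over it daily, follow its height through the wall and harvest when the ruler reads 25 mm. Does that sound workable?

Your ruler could report 25 mm for a pile of unbonded sheets. Even that gentle feed, 1 mm deep, can submerge a floating mat and start another above it. Before inoculating, fix stainless steel mesh rigidly and level at the starting liquid surface, so the first mat grows into it. Use openings near 1 mm, since 0.2 mm gives no hold and 2 mm wastes more cellulose on peeling. Once the mat forms, begin your daily 30 mL. At harvest, slice vertically and check that no layers slip.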